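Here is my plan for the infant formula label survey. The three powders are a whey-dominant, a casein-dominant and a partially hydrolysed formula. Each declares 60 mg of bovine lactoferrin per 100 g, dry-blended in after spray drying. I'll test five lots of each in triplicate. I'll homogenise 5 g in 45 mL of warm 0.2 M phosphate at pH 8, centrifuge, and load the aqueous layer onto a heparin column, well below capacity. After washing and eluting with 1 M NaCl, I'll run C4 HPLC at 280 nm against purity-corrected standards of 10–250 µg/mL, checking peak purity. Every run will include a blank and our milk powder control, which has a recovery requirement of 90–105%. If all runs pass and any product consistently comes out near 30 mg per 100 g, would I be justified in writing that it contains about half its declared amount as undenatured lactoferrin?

At the declared level, your 5 g portion holds 3 mg of lactoferrin, giving about 60 µg/mL in the extract. Half that is still comfortably within your standards, unless elution dilutes it severalfold. Dry blending can leave a powder uneven, but that would scatter fifteen results, and would hardly put them all near 30. Denatured lactoferrin largely fails to bind heparin, which your word “undenatured” already allows for, and a coeluting impurity would tend to raise the result.

Could half the native protein be lost before it reaches the HPLC? A passing control rules out a bad column, buffer or calibration, and you are well below capacity. But it demonstrates recovery only from that milk powder. Each formula portion contains roughly half a gram of other protein or peptides, approaching two hundred times the lactoferrin. Lactoferrin is positively charged and associates with caseins and other acidic proteins, so a small fraction of that material could carry it into the pellet or through the column. Your strong phosphate buffer should greatly weaken those interactions, and I expect it usually will. Still, these products differ in composition and processing, and a hydrolysate is particularly unlike ordinary milk powder.

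If one formulation allowed only 50% recovery, a correctly labelled product would read 30 mg per 100 g in every lot, with a pure peak and a passing control. Replication would simply repeat the loss. You could not distinguish that from a real shortfall.

Fortunately, the lactoferrin was added after drying, so native lactoferrin added to the powder should mimic it well. For any product that reads low, spike extra portions with 3 mg before extraction and run them beside unspiked portions. Full recovery would take the reading from 30 to about 90, whereas losing half would give about 60.

I would run the survey with that one addition. If the spike recovers at 90–105% in the product concerned, you can confidently write that the lots tested contain about half the declared amount as undenatured lactoferrin.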